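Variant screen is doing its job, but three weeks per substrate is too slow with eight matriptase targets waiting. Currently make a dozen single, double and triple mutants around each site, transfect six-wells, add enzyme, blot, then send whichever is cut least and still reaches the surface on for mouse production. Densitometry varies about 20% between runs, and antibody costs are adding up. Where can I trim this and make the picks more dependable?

I'd cut to about three designs per site, favor single substitutions and replace most blots with a tagged plate assay. Start with P1 Arg to Gln, which removes the charge but keeps similar bulk, with Leu and Ala as backups. Change neighboring basic residues or alternative sites only if substantial cleavage persists. Extra changes may gain little and risk a null-like mouse, though how often is uncertain. Avoid Lys, which matriptase also cuts. Order constructs for all eight targets together.

For shed substrates, put HiBiT or alkaline phosphatase on the released portion and measure released over total signal in 96-well plates. Extracellular HiBiT also reports surface expression in untreated wells. Where fragments stay attached, use 24-well plates and reducing blots against one shared tag, which still cuts antibody costs.

With 20% variation, picking the least cut variant at one dose often means picking noise. Run four enzyme concentrations in three independent transfections, with wild type and no-enzyme controls on every plate. Set a pass mark beforehand, such as 80 to 90% less cleavage than wild type, with surface expression within about 25% of normal. Then take the passing variant with the fewest changes, preferably Gln.

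Before ordering mice, test the best two untagged, by blot, with coexpressed matriptase and HAI-1, and in a functional assay. Reaching the surface doesn't prove the protein works, and that extra week is cheap beside a wrong mouse. Cells can still hide lost function and residual cutting, so before crossing, blot tissue and compare homozygotes with wild type, substrate knockouts and tissue-specific matriptase knockouts. A line resembling the substrate knockout is unsuitable for testing rescue.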